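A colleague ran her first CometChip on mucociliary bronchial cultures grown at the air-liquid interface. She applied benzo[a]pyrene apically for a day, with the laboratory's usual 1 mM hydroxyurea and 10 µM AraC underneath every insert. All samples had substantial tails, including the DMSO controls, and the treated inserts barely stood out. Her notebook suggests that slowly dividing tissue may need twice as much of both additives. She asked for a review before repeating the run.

The repeat should use less inhibitor. The usual mixture suits bronchial monolayers but raises background breaks in differentiated cultures, which could explain her poor separation. Slow division is no reason to increase it. Trapping of spontaneous repair may contribute to the background, although the greater susceptibility is unexplained.

I recommend 0.25 mM hydroxyurea with 2.5 µM AraC in the basal medium for the full day. That figure comes from a single laboratory, so she should bracket it with zero, one-eighth, one-quarter, one-half and full strength of her current mixture. Each level needs vehicle inserts and inserts given about 0.57 µg/cm² benzo[a]pyrene, which is 25 µL of 30 µM on 0.33 cm².

She should score median percent tail DNA per insert and accept a level that reveals the response without itself causing cytotoxicity or driving controls beyond 20–30%. Controls without inhibitors should lie around 10–20%. If those are also high, she should examine the harvest, especially time at room temperature. Her present run cannot be called negative.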